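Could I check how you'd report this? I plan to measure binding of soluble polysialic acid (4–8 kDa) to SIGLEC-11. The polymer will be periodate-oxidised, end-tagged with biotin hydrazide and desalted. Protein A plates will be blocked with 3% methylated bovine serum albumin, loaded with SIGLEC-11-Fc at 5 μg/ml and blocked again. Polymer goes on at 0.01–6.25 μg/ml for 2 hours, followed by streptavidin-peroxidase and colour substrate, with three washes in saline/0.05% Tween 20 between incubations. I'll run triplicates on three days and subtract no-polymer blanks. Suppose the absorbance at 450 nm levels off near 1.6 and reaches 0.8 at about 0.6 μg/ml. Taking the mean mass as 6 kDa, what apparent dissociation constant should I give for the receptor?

Let's start with the arithmetic: 0.6 μg/ml divided by 6,000 g/mol gives 100 nM. To assign that to SIGLEC-11, we need the receptor to be what holds the polymer in the well.

So what else could hold it? Methylating albumin esterifies its carboxyl groups, leaving a strongly positive protein, which is why it is used to stick acidic polysaccharides and DNA to plates. Our polymer carries roughly twenty negative charges per chain, and we have blocked twice with an effective capture reagent for it. Saline and Tween are unlikely to strip such multivalent electrostatic binding. The blocker's capacity is finite, so it can give a convincing plateau too.

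Does our blank cancel this? It lacks polymer, and therefore biotin, so it measures only background from the detection reagents. Polymer bound to the blocker stays entirely in our signal. We could ignore that if it were a small fraction of the total, but with abundant cationic surface and typically weak individual Siglec contacts, it could well dominate.

We therefore shouldn't report a receptor dissociation constant from this curve. The 100 nM is only a half-maximal concentration for the whole coated well, and we would probably see a substantial, perhaps similar, curve without SIGLEC-11. Let's switch to ordinary albumin or another blocker shown not to bind the polymer, and run the full titration on receptor-free and irrelevant-Fc wells. If saturable, receptor-dependent binding remains and unlabelled polysialic acid competes with it, we can fit that signal and report an apparent, assay-dependent constant.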